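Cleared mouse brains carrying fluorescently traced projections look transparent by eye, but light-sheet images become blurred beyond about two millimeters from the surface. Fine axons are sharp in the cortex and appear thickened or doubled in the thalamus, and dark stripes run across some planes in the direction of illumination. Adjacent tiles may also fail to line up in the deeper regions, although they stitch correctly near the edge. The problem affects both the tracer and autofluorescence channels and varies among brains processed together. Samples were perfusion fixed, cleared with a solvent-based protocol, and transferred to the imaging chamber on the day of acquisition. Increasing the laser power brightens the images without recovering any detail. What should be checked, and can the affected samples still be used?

This is most likely a refractive index mismatch within the tissue or against the chamber liquid, and most samples should be recoverable. Same-day transfer makes incomplete equilibration the first suspect. Leave a brain in fresh imaging medium for two to three days, changing it once, then image it in that same batch. Check the liquid's index (about 1.56 for DBE) and the objective's correction setting.

If the core stays blurred, suspect residual water or lipid, which would also explain the variation among brains. For an iDISCO-type protocol, return through fresh anhydrous methanol, repeat the dichloromethane and clear again in full, sealed tubes. Test one brain first, and avoid methanol if you rely on native fluorescent protein.

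To separate sample from microscope, rotate the brain 180 degrees and image with one light sheet at a time. Doubling that disappears with single-sided illumination means the sheets are not coinciding, so realign them at thalamic depth. Stripes are shadows from bubbles, blood or debris, so inspect the ventricles and enable pivot scanning if available. Restitch only after fixing the optics.

The sharp cortical data are usable, but do not quantify the doubled thalamic axons. If reclearing fails, hemisect the brain or cut 2 mm slabs to shorten the light path.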